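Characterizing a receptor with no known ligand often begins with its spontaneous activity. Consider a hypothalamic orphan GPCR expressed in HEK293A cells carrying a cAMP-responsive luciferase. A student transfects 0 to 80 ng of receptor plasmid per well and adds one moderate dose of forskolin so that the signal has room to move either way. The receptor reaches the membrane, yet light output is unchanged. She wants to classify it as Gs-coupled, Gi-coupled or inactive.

Her categories omit a fourth possibility. A receptor can engage Gs and Gi together, and the reporter registers only their net effect. Stimulation tends to dominate when background cyclase activity is low, and inhibition when it is high. Between these extremes they may balance at every plasmid dose, however much room the signal has to move. The remedy is to vary the background and disable each pathway in turn.

1. Measure a forskolin dose-response in each cell line. Basal signal can differ severalfold between related lines, so borrowed concentrations may mislead.
2. Titrate the receptor without forskolin and at submaximal and high concentrations, initially 5 and 50 µM. Compute fold response = receptor luminescence / empty-vector luminescence, with line, total DNA and treatment matched. A change of direction suggests dual coupling.
3. At the submaximal concentration, apply pertussis toxin or coexpress its S1 subunit. A higher fold response implicates Gi/o, while a dose-dependent rise above 1 implicates Gs. This treatment spares Gz.
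4. Test Gαs/olf knockout and parental cells together. Stimulation that disappears supports Gs, and suppression that appears supports Gi. Should the knockout respond too weakly to forskolin, supply a C-terminally truncated Gαs, which assists cyclase without coupling to receptors.
5. Validate both manipulations using established constitutive Gs and Gi receptors. Then confirm coupling upstream of transcription with a dissociation BRET sensor, whose acceptor/donor ratio drops on G-protein activation.

Before this separation, a flat curve means only no net change under the condition tested. If all conditions remain flat and the controls perform, it means no detectable constitutive Gs or Gi activity.

Dual coupling is well established, but evidence for forskolin-dependent reversal is slender, which makes steps 3 to 5 necessary checks. The procedure says nothing about Gq, G12/13, ligand-driven signaling or coupling in the hypothalamus itself.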